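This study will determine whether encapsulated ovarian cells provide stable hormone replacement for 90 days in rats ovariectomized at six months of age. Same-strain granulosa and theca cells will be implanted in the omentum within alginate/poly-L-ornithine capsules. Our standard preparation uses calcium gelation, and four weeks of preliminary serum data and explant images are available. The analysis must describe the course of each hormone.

The primary outcome will be estradiol, assayed weekly through day 90. Progesterone, FSH, LH, capsule integrity, viability and fibrosis will be secondary, since all can remain reassuring while estradiol declines from roughly day 40-60. We will test for this decline without presuming it. For reasons still unknown, laboratories obtain different outcomes with calcium: output may diminish in coated omental capsules but continue for twelve weeks in uncoated subcutaneous beads.

We will compare calcium capsules with otherwise identical strontium capsules, including empty controls for each and ovary-intact rats. Strontium may prevent both the decline and visible calcification, although the supporting evidence is narrow.

Within-animal estradiol slopes after day 40 will be compared between crosslinkers. Retention will be reported as (T90 − C90)/(T30 − C30), where T and C are treated and matching empty-capsule means on those days. Early and late explants will undergo von Kossa staining.

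A fall confined to estradiol will make the gel our first suspect, and deposits and decline exclusive to calcium will implicate it. Rising progesterone or decline in both arms will prompt assessment of luteinization, oxygenation and cell loss.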